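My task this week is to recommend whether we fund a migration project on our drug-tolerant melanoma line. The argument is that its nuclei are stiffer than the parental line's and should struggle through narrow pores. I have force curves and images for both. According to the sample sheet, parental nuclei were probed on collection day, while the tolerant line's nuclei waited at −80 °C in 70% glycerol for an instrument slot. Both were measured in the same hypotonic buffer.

I can't recommend spending on this yet, because cell line and storage changed together. A shared buffer doesn't fix that. Nuclei banked like these may keep only about three quarters of their width and two thirds of their height.

Could that matter enough? Apparent modulus varies roughly as radius to the power −2.2 across cell lines, and 0.74^−2.2 is nearly two. Applying that trend to storage is speculative, but it could create a convincing false difference. Normal-looking curve shapes wouldn't rule it out.

Above all, I need both lines measured fresh, or both stored identically, at equal indentation and frequency. I'll also request a split parental preparation, with 20 or more nuclei per storage condition, measured at our usual post-thaw interval. That will show what storage does in our hands.

For each nucleus, I'll obtain half-width R and height h separately, then fit an adhesive two-plate model with contact radius √(R(2R − h)) and plot the moduli against size. I'll back the project if the stiffness difference holds with handling matched.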